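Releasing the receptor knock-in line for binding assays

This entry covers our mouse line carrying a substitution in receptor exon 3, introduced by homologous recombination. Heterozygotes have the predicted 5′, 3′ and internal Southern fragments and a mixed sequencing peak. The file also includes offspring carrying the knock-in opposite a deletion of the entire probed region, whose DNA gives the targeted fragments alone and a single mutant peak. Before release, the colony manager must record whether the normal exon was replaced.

The natural first move is to match the blots to the targeting map, read the trace and approve the line. With this file, that is the right procedure.

It can mislead when the only animals tested carry a wild-type chromosome. Recombination sometimes produces a tandem duplication larger than the probed fragments, with one normal and one mutant exon. The wild-type chromosome masks the retained exon by giving an identical band and base. Our file includes animals in which that masking cannot occur.

1. Match both flanking fragments to their predicted sizes. These probes lie outside the vector, so they establish that recombination took place at the receptor locus.

2. Inspect the internal probe lanes. An unexpected fragment could indicate another insertion or a local rearrangement, and the recorded patterns contain none.

3. Read the engineered position in the trace. Fragment sizes alone cannot establish that the intended substitution was carried in with the rest of the construct.

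4. Cite the knock-in/deletion animals as the decisive evidence. Their deletion chromosome contributes nothing to these assays, so any normal exon would have to come from the targeted chromosome. They show no normal band or base, although the same assays detect both in ordinary heterozygotes. The targeted chromosome has therefore kept no normal exon 3.

5. Enter the conclusion as "Normal exon 3 replaced; normal sequence absent opposite the deletion." Attach the blot and trace so that later users can see what the statement rests on.

6. Release the line with routine genotyping. Further breeding, copy counting and long-range mapping are unnecessary for this decision, because the existing cross has already excluded a retained normal copy. Run the binding assays as planned, using wild-type littermates to control for genetic background.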